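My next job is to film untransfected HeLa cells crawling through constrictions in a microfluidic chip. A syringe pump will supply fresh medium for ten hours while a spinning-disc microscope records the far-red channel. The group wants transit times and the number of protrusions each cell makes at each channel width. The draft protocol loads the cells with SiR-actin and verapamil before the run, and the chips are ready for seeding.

Protrusions are the readout, and this stain can create them. SiR-actin grips and stabilises filaments, and with verapamil it can make HeLa cells bleb within an hour. I might blame confinement for those blebs. Dropping verapamil and lowering the dose is no guarantee, as six hours at 100 nM can still bring blebs and aggregates.

I will order SiR-XActin, a separate compound that binds about a hundredfold more weakly. The cells get 0.5–1 µM, without verapamil, for two hours at 37°C before filming. It rinses out quickly, so I must skip the wash and put the same concentration in the pump syringe.

The evidence comes from the probe's developers and is largely qualitative for shape, so I will first run twelve-hour pilot chips with probe or solvent alone. I will compare blebbing and circularity in transmitted light, look for aggregates and thickened fibres in fluorescence, and keep the lowest dose that outlines most cells. Then I can count protrusions at each width.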